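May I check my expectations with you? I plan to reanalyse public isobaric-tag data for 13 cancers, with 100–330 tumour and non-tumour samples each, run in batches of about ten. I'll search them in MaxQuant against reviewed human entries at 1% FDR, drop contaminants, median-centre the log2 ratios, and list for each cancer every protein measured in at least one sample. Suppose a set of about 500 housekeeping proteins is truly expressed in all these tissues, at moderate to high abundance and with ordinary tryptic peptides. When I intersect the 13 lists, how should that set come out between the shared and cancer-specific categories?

Let's start with what puts a protein on a list: we need just one measurement anywhere in that cancer. With about ten samples per batch, we have roughly 10 to 33 batches, so the cancers get unequal numbers of chances, and that inequality won't cancel in an intersection. Samples within a batch share their identifications, so batches are what we count.

How much could that cost us? Suppose, pessimistically, that a protein is seen in only half of batches. With ten independent batches, we miss it about once in a thousand, and across 13 cancers we lose at most roughly 1%. Misses are partly correlated because each study has its own instrument and fractionation, but abundant proteins with ordinary peptides are usually seen in nearly every batch. Uneven depth mainly affects scarce proteins.

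Next, what sits under each ratio? Typically it is a pooled reference that differs between studies, and median-centring won't remove its protein-specific effects. That would matter if we compared abundance across cancers. Here we only need a ratio to exist, and these proteins will be present in both sample and reference.

Finally, separate searches can group close paralogues under different leading accessions, creating false absences. That should affect only a few proteins, and we can recover them by matching on group members.

So we should expect nearly all 500 in the category shared by all 13 cancers, with perhaps a handful missing from a list or two and essentially none appearing cancer-specific.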